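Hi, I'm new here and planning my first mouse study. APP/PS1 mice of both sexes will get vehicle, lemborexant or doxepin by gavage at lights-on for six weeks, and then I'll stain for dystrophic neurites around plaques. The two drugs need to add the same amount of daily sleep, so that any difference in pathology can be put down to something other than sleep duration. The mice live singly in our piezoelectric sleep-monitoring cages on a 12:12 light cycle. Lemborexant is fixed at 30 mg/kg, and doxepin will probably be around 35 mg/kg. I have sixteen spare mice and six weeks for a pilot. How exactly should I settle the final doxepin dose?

Your comparison depends on what gets counted as sleep, so start with the cages. A piezoelectric floor senses movement and breathing, and scores a still, regularly breathing mouse as asleep. That works well without drugs. At 35 mg/kg, however, doxepin blocks muscarinic and adrenergic receptors as well as histamine receptors, and could leave a mouse motionless but awake. Lemborexant acts differently, so the scoring errors need not cancel.

Would that matter? Suppose each drug appears to add ninety minutes, but forty of doxepin's are quiet wakefulness. That is under three percent of the day, yet nearly half the effect you are matching. More mice would not remove this bias, and video would also mistake stillness for sleep. Recording brain and muscle activity, called EEG/EMG, separates the two, and you have time for implantation and recovery.

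Next comes tolerance. Antihistamine sedation can fade within days, so the final match should come from repeated dosing. Mice may also sleep more after gavage and less that night, which counting full days takes care of. Gavage itself and single housing are shared by all groups, so neither needs changing. Differences between individuals are manageable because each mouse can be compared with its own vehicle recording.

Set the dose by EEG/EMG, since cage misscoring is a credible, though unproven, risk. Allow two weeks for implanting all sixteen and recovery. Give each vehicle, lemborexant and doxepin at 20, 35 and 50 mg/kg in balanced order, three days apart, and interpolate the dose matching lemborexant's added 24-hour sleep. Then dose eight per drug, balanced by sex, daily for two weeks, adjusting doxepin after the first. Adopt the dose that matches over the final days.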